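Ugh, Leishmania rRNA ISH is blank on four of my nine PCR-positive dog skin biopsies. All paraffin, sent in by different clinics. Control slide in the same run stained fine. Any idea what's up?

My best bet is fixation differences between clinics. Days in formalin, or unbuffered formalin, can mask or degrade rRNA while leaving enough DNA for PCR, and your control only shows that the run worked. The other strong candidate is low parasite load, since kinetoplast PCR detects far fewer organisms than ISH.

I'd work through it in this order:

1. Check the H&E and any Ct values. Late Cts and no amastigotes suggest scarce parasites, so stain three or four more levels through the inflammation. Visible amastigotes point to a technical failure.
2. Run a probe for host 18S rRNA on the four blanks and one positive. Use fresh cuts, since stored sections lose signal. Weak host staining implicates the tissue, so ask those clinics what fixative they used and for how long.
3. If host signal is weak, try proteinase K at half, double and four times your usual concentration, or add 15 minutes in citrate pH 6 at 95 °C. Overfixed tissue often recovers, but degraded RNA won't.

If they stay blank, use Leishmania immunohistochemistry, which doesn't depend on RNA. If the original PCR used a separate biopsy, repeat it on curls from these blocks, as skin parasites are patchy. Report any blank that fails the host probe as uninterpretable rather than negative.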